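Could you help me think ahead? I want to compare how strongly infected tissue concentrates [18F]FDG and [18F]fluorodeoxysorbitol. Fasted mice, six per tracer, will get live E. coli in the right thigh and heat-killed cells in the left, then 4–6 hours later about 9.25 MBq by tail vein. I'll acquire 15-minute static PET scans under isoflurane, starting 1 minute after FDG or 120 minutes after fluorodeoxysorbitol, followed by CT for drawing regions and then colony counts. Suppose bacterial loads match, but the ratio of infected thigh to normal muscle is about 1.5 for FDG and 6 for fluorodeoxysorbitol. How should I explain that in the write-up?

The two ratios describe very different stages of tracer distribution. A scan from 1 to 16 minutes captures FDG while blood activity is high and tissue trapping is still building, so contrast largely reflects perfusion and leaky vessels. By 120 minutes, fluorodeoxysorbitol has mostly cleared from blood and muscle through the kidneys, leaving bacterial signal against a very low background.

If both scans fell after uptake had levelled off, the mismatch might be minor. Here, FDG normally needs roughly 45–60 minutes to develop its contrast, so 1.5 probably understates it, possibly by enough to explain much of the gap. Matching bacterial loads cannot correct that.

Scan both tracers at matched times, such as 60 and 120 minutes, with the same anaesthesia during uptake. Report percent injected dose per gram as well, since low muscle activity alone raises a ratio, and use the live versus heat-killed comparison to judge bacterial specificity.

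As designed, write that the protocols gave different contrast, with tracer and timing confounded. You cannot conclude that infected tissue concentrates fluorodeoxysorbitol more strongly.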